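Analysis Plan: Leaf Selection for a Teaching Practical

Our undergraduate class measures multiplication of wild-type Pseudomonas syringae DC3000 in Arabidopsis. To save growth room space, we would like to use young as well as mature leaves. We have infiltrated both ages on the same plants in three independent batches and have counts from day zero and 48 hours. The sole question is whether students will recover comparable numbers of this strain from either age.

Choice of measure. A second strain is needed when wild-type counts stand in for a leaf's basal resistance. DC3000 can override an age difference, probably through coronatine's suppression of salicylic acid defenses, while a coronatine-deficient mutant exposes it. Support for this is uneven across laboratories, so anyone asking that question should check by infiltrating both strains. Our question concerns the yield of the wild type itself. Its counts measure that directly, and we will analyze them as usual without adding a mutant.

Analysis. We will convert counts to log₁₀ CFU/cm² and confirm that starting loads match. We will then fit the 48-hour values with leaf age as a fixed effect, accounting for batch and for samples that share plants. We will report the young minus mature difference with its 95% confidence interval.

Decision. We have chosen 0.3 log₁₀ units, about twofold, as the largest difference acceptable for teaching. If the whole interval lies within ±0.3, students may use either age. Otherwise, they will use mature leaves only. The conclusion will be worded as a statement about growth of wild-type DC3000.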